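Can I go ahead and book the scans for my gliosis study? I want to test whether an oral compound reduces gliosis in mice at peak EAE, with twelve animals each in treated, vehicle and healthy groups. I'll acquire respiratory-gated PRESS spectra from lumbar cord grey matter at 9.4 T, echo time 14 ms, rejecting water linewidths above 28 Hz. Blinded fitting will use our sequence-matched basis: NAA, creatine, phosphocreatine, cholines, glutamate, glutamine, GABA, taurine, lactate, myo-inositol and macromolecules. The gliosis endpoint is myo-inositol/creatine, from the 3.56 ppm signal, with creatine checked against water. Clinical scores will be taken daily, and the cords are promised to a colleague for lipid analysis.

Respiratory gating and a linewidth limit address the main difficulties of acquiring spectra from a mouse cord. Blinding protects the fit, the macromolecule component matters at 14 ms, and checking creatine against water helps expose a shifting denominator, although oedema can move water too.

What about the numerator? Reading the 3.56 ppm signal as myo-inositol is a convention from the brain, and this is essentially a brain basis set. It works in the forebrain because glycine, whose singlet lies at about 3.55 ppm, is scarce relative to myo-inositol. In lumbar grey matter, glycine is a major inhibitory transmitter and is several times more concentrated. Your basis omits it, so the fit would probably assign much of its signal to myo-inositol.

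Would the field strength separate them? At 9.4 T, 0.01 ppm is only 4 Hz, against accepted linewidths of up to 28 Hz. Any separation must come from myo-inositol's multiplet shape and its other resonances, with both compounds in the model.

Nor can the contribution be assumed to cancel between groups. EAE can injure or disturb inhibitory interneurons, and the compound might protect them. Falling glycine could mask gliosis in vehicle animals, while preserved glycine could hide a treatment benefit. Clinical scores cannot distinguish these readings, and with the cords going to lipid analysis, there will be no histology to settle the matter.

Hold the main booking until you have added glycine to the basis and tested the fit across the full myo-inositol pattern. Simulate spectra at your expected noise and linewidths up to 28 Hz, varying the two concentrations independently. If myo-inositol is recovered with glycine-related bias well below the treatment effect you hope to detect, book the scans as designed. If it is not, book them with an added longer-echo acquisition, chosen so that the coupled myo-inositol signal dephases and the remaining glycine singlet can constrain the fit.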